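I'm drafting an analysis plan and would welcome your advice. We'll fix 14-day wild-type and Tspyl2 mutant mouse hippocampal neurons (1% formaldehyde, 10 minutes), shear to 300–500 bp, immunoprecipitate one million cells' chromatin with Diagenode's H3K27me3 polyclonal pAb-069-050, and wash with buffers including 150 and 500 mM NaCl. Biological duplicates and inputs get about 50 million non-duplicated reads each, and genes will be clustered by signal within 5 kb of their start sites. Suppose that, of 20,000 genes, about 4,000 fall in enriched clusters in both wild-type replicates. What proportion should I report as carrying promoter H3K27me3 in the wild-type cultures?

I'll check first whether material or depth could limit the count. A million mouse cells contain roughly 6 µg of DNA, and recovering even 0.1% leaves billions of fragments, far more than 50 million reads. Spread over about 2.7 Gb, those reads give roughly 180 per 10 kb window before enrichment. Counting noise is therefore below 10%, against the severalfold enrichment I expect at Polycomb targets, so neither runs short.

Next I wonder whether the antibody also captures H3K27me2 or H3K9me3, which sits in a similar ARKS sequence. H3K27me2 can be several times more abundant than H3K27me3, but it is spread broadly, so weak recognition would mainly raise the background. H3K9me3 lies mostly on repeats and certain gene families. To shift my estimate by five percentage points, cross-reactivity would have to create about 1,000 reproducibly enriched promoters. Duplicates and inputs would not exclude that, but it seems unlikely with a ChIP-grade antibody and a 500 mM salt wash, and nothing here suggests it. Around 4,000 genes is also a plausible Polycomb repertoire. Seeing strong Hox signal and little at active housekeeping promoters would be sufficient reassurance.

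I would report about 20%, or 4,000 of 20,000 genes, as showing H3K27me3 enrichment within 5 kb of the start site in both wild-type replicates. I would state the clustering criterion, since borderline genes depend on it, and describe the figure as applying to the cultures as a whole, including any glia.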